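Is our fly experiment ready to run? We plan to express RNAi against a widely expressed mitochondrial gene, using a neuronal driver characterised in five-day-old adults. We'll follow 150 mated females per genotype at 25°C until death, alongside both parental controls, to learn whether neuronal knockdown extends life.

Not quite, because you're relying on a label beyond the stage at which it was checked. Cells in a new state can share a supposedly exclusive marker. In sex-reversing mouse gonads, for instance, the staining rule for ovarian granulosa cells also captures a separate population. If your driver spreads in old flies, neurons could get credit for another organ's effect.

In *C. elegans*, neuronal *rab-3* transgenes can turn on in intestine from about adult day 5, leaving lifespan effects attributable to either tissue or both. For your driver, that is only a suspicion. Image a reporter in young, middle-aged and old flies against age-matched nontransgenic controls. Measure silencing outside neurons too, since fluorescence can miss weak activity. Claim a neuronal effect if silencing stays confined throughout.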